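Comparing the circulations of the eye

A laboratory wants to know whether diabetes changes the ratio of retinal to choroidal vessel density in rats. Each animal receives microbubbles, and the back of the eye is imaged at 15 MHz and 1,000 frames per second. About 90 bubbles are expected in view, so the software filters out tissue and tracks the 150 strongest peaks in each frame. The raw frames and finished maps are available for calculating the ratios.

Ratios taken straight from these maps could show retinal loss where perfusion is normal. Even a detection cap above the expected bubble count can erase a faint layer, probably because choroidal echoes, clutter and noise take the available places.

First reconstruct each recording without the cap, changing nothing else. Coherent retinal vessels emerging above the vitreous background show that processing had hidden them. Evidence for the effect is limited, so make this check in both groups. The uncapped map also contains false localizations and cannot supply the ratio.

For measurement, clean the frames before localizing. Register them, apply singular value decomposition to blocks of about 800, and discard the tissue components up to the curve's first inflection. If tissue persists, add a high-pass filter near 50 Hz, lowering it to retain axial flow below about 2.5 mm/s. Subtract the standard deviation of vitreous intensity throughout, and separate the two flow directions. Localize without a restrictive cap and keep tracks lasting at least 10 consecutive frames. Calculate ratios once the vitreous is nearly empty and the layers are distinct.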